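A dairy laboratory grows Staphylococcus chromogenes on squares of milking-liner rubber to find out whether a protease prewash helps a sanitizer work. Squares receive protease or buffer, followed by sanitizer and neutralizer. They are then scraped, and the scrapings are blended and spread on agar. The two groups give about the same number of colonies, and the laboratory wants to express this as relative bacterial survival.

Each colony grows from one particle, whether a cell or a clump. With N survivors averaging k per particle, CFU = N/k. Taking protease minus buffer gives

Δlog10 N = Δlog10 CFU + Δlog10 k.

Equal counts thus imply equal survival only if k is unchanged. If protease splits clumps that blending leaves intact, cutting k tenfold, a further 90% kill would be invisible. Run protease-only and buffer-only controls without sanitizer to look for inflated counts, inspect the plated suspensions, and recount after harmlessly dispersing all groups to matching particle sizes. Until then, relative survival is undetermined.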